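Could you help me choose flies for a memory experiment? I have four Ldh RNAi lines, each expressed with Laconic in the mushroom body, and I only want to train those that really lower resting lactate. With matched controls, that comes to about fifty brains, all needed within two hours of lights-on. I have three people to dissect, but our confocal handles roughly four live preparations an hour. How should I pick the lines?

Collect the brains together and image them fixed, because relative Laconic differences survive brief cold fixation. Dissect in PBS with short, equal delays, then give every brain 35 minutes in ice-cold 4% paraformaldehyde. Mount identically and calculate one γ lobe YFP/CFP ratio per brain. Advance lines whose ratio exceeds their control's. A higher ratio means less lactate, as expected if these neurons use Ldh to maintain their resting pool. Published support is limited, so before rejecting any line, confirm that bathing fresh brains in 40 mM lactate before fixation lowers the ratio relative to PBS alone.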